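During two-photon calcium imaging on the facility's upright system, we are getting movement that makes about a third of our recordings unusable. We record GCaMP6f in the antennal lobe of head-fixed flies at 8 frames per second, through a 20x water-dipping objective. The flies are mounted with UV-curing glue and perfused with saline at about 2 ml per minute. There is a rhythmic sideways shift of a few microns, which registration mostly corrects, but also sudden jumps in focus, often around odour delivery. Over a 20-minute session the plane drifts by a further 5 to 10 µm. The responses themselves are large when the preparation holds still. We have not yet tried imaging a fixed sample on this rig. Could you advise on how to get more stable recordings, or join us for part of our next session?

The likeliest cause is the brain moving with proboscis and muscle activity, with the slow drift probably a separate thermal or mounting problem. I can't join the session, but I would try the following.

1. Image fixed beads for 20 minutes, adding perfusion and then odour delivery. Any movement comes from the rig or chamber, while a stable recording points to the fly.
2. For the focus jumps, glue or wax the proboscis, since odours provoke extension that displaces the brain. Restrain the legs and check that the head is firmly glued, keeping the antennae dry and clear.
3. For the rhythmic shift, cut muscle 16, the pulsatile muscle passing between the antennae and through the brain, sparing the antennal nerves. If the rhythm stops when you pause perfusion, use gravity feed or a pulse damper instead.
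4. If jumps also occur with blank trials or beads, keep total airflow constant during switching and mount the valves off the table.
5. For drift, warm up the rig for an hour, bring the saline to room temperature and let each preparation settle for ten minutes. Refocus against a reference image between trials.

If movement persists, cover the brain with a little 1.5 to 2% low-melting agarose, or acquire small volumes and register in 3D. Co-expressing tdTomato helps you identify and exclude frames that have left the plane.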